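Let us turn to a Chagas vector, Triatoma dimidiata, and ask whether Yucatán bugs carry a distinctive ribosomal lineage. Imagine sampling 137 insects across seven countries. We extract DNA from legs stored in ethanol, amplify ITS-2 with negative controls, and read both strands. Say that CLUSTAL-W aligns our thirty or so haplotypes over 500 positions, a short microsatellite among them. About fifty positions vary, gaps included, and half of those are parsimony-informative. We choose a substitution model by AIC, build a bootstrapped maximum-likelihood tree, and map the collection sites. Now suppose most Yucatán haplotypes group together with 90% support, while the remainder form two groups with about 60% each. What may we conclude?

My first question is whether a branching tree suits sequences this closely related. Recombination between ribosomal copies, or repeated mutation at one site, could unite unrelated haplotypes. But with about a tenth of positions varying, gaps included, substitutions should be far from saturated. Recombinants and scattered repeat mutations also tend to create conflict and lower support. To manufacture a group at 90%, several changes would probably have to agree with one another and happen to occur in bugs from the same region. Shared ancestry explains that much more easily, although such conflict might contribute to the weaker branches.

Next I wonder about the microsatellite, where identical lengths can arise independently and alignment is uncertain. Ordinary maximum-likelihood models treat gaps as missing data, so repeat length itself contributes little. Misalignment would have to create several false substitutions shared by the Yucatán haplotypes, which seems unlikely in one short repeat flanked by nearly identical sequence.

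With only about 25 informative positions, I would expect to recover a pronounced division while leaving finer relationships uncertain, and that is the pattern here.

I would therefore conclude that the sampled Yucatán bugs do carry a distinctive, well-supported ITS-2 lineage, comprising most of their haplotypes. Since some fall outside it, I would not call it the region's only lineage. The two groups at 60% remain tentative. This is a conclusion about ribosomal ancestry, and establishing reproductive isolation or a separate species would take independent evidence.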